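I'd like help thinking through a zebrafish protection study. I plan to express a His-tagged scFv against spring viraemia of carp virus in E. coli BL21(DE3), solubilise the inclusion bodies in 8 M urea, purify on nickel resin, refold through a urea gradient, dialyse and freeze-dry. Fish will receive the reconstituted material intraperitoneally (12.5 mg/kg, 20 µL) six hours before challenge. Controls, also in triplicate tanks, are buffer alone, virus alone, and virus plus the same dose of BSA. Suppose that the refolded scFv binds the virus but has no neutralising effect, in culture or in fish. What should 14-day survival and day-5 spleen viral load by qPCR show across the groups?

Consider what the fish actually receives. An adult of roughly 0.4 g gets about 5 µg of protein, along with whatever bacterial material survived purification. Over the next six hours, the small scFv spreads from the peritoneum and begins to be cleared, while local phagocytes respond to the needle wound. Your BSA fish experience the same handling and protein load, but not the E. coli residue.

That raises the possibility that endotoxin primes innate defences just before the virus arrives, since urea, nickel resin and dialysis do not reliably remove it. However, even a rather dirty preparation, at roughly 1,000 to 100,000 endotoxin units per milligram, would deliver only about 0.5 to 50 ng per fish. Zebrafish are far less sensitive to LPS than mammals, their TLR4 proteins do not recognise it in the mammalian way, and deliberate stimulation generally takes micrograms. Contamination would have to approach the mass of the antibody itself to reach that range. Traces of peptidoglycan or nucleic acid might add some brief inflammation, but are unlikely to sustain enough of an interferon response to hold back a lethal rhabdovirus infection.

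Next, consider a virion that meets the remaining scFv. Could being coated get it cleared? The fragment has no Fc to recruit phagocytes or complement, and as a monomer it cannot cross-link particles. Refolding may leave some multimers, but these would have to remove most of the inoculum to matter. The virion should enter cells as usual, and by day 5 its progeny will face very little remaining antibody.

I would therefore expect the scFv group to resemble the virus-only and BSA groups, with similarly low 14-day survival, similar timing of deaths and similarly high day-5 spleen loads. Buffer-only fish should nearly all survive and have no detectable virus. Your controls should correctly show no protection.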